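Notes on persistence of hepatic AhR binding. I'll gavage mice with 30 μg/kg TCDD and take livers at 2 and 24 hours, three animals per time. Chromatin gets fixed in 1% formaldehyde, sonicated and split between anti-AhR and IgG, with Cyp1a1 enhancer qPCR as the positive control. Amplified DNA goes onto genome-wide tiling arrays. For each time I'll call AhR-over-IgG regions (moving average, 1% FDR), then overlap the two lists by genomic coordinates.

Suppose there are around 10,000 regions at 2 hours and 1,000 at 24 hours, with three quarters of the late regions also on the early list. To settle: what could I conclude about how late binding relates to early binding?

I'll start with what the receptor experiences. TCDD arrives from the gut, AhR binds it and enters the nucleus, and by 2 hours it is visiting many accessible sites with ARNT. The ligand persists in mouse liver for a week or more, so at 24 hours the cell is still being stimulated, although receptor degradation and feedback have probably reduced the active pool. With prompt fixation, I would be capturing an early response and an adapted one. Cyp1a1 enrichment at both times would reassure me that the short late list isn't a failed precipitation.

Could my strict cutoff hide shared sites? A region that just misses at 2 hours and just passes at 24 would look specific to the late time. But about 750 of my 1,000 late regions are already shared, so only 250 could be reassigned. Even if all of those were missed early, the overlap would move from 75% to 100%, strengthening the same conclusion. It matters only if I want to call those 250 newly bound, in which case I should inspect their early signal directly.

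I also wonder whether such a long early list could produce the overlap by chance. At roughly a kilobase each, 10,000 regions cover under 1% of the tiled genome. Even restricting the comparison to accessible liver chromatin, I would roughly expect 10 to 20% overlap, well short of 75%.

I would conclude that late binding is largely a subset of early binding. Detectable occupancy contracts about tenfold in region count, with around 7.5% of early regions still called at 24 hours and no sign of wholesale relocation. The others have fallen below detection, though they may retain some receptor. Because individual receptors exchange quickly and each time uses different mice, persistence here means that the same loci are occupied at both sampled times.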